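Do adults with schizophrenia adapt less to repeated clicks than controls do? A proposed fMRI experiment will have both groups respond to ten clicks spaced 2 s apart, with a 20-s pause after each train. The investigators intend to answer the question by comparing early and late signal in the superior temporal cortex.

Assume identical click responses that add linearly, each with positive area A and undershoot area B. The plateau approaches (A − B)/(2 s), while the onset peak largely escapes B. Reducing B therefore lessens the decline with no adaptation. After the train, the remaining undershoots stand exposed. Hence measure 26–30 s from train onset alongside 4–6 s and 12–20 s. If that post-train offset differs between groups, try comparing plateaus in offset-matched subgroups first. Lean toward adaptation only when onsets are comparable and the gap holds with offsets comparable or matched.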